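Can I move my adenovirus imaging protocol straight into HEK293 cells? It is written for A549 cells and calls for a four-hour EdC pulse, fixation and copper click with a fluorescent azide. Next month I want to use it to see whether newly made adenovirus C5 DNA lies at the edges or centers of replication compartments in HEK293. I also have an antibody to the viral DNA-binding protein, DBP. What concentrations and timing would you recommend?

Replace the EdC with 5-vinyl-2′-deoxyuridine (VdU) before you adjust anything else. Adenoviral DNA replicates in HEK293 cells, but EdC does not label it usefully there, and the same is true in HER911. Success in A549 does not carry over, so you would have DBP compartments with no DNA pattern to score.

Give 50 µM VdU from hour 16 to hour 20 of infection, keeping one infected coverslip without it as your background control. Fix, permeabilize and immunostain DBP. Then incubate for 4 hours at 37°C in freshly made 50 µM acridine orange–6-methyl-tetrazine (AO-6MT) in PBS.

Get that exact dye. It intercalates into DNA and reveals the VdU, while the ordinary tetrazines XFD488-6MT and 5-TAMRA-6MT do not do the job. Use it after fixation, as a long incubation with live VdU-labeled cells stalls replication. It also overlaps with GFP, so move your DBP stain out of the green channel.

Allow double your usual staining time, and score edge versus center from the AO-6MT signal within the DBP outlines.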